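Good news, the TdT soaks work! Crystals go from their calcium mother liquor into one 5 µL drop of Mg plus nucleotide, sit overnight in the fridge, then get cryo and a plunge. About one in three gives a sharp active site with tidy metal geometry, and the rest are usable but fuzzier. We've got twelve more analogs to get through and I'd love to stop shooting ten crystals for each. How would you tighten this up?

I'd start with the calcium. Each crystal brings mother liquor into that 5 µL drop, so you probably get a variable mixture of Ca and Mg, which blurs the metals and triphosphate. Calcium can also remain the main ion in a polymerase's catalytic site A after a day in cold, concentrated Mg. TdT may exchange more readily, but check even your sharp crystals. Pass crystals through three 20 to 50 µL drops of calcium-free stabilizing solution containing Mg, a few minutes each, then give each crystal a fresh, sealed soak drop. Keep your working concentrations, or start around 20 mM Mg and 2 mM nucleotide from a neutralized stock.

Next, make sure the cryo isn't undoing the soak. Include the same Mg and nucleotide concentrations, or better, build the cryoprotectant into the soak and plunge directly. Harvest in the cold room if possible, since warming and condensation change small drops quickly. Choose similarly sized crystals, favoring the smallest that diffract well.

Time is the other variable. TdT can be active in crystals, so if your primer has a 3' OH and the analog is reactive, overnight soaking may leave mixed substrate and product. Density for pyrophosphate or an extended primer would give that away. Shorten the soak in that case, or use a dideoxy primer or nonhydrolyzable analog if you want the bound state.

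Before using more crystals, compare your existing sharp and fuzzy datasets. Anomalous signal at the metals and ligand distances nearer 2.4 than 2.1 Å point to leftover calcium, while weak nucleotide density suggests incomplete soaking or loss in the cryo. Refine site A as a Ca/Mg mixture, keeping B factors near those of its ligands. Neither Mg at site B nor product proves A has exchanged, since the B metal can arrive with the nucleotide and product accumulates all night. Then try the washed protocol on your best analog for one hour, four hours and overnight, with three crystals each. If calcium persists, add 1 mM EGTA to the washes, provided the pH is around 7 or higher, and recheck. If that fails and you need pure Mg, grow without calcium. If crystals crack, exchange stepwise with slightly more precipitant.

Once that works, freeze five per analog, run quick difference maps at the beamline, and stop at the first sharp one, checking site A before calling it Mg. Include your known good nucleotide in each batch, and save higher concentrations or cocrystallization for analogs that stay fuzzy.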